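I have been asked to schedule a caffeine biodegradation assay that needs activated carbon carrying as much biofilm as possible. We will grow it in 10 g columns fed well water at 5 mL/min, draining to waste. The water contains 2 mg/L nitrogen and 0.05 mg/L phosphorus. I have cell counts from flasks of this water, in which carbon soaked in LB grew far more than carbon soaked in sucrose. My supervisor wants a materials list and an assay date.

Counts like these arise from cells sharing one fixed portion of water. Once its nitrogen or phosphorus is spent, growth on sugar stalls, while LB supplies both. My columns keep receiving minerals, so ordering LB on this evidence could cost me most of my biofilm.

I need the supply per gram, which is concentration × flow × time ÷ dry mass. Eight days delivers 5.8 L/g, carrying about 12 mg nitrogen and 0.29 mg phosphorus. A preload of 10 mg substrate carbon needs roughly 1.2 mg and 0.26 mg, probably less. Both are covered, and sucrose stays adsorbed, so it may give several times more biofilm than LB.

I will order sucrose, shake each column's carbon in 500 mL of sterile 0.48 g/L solution for 24 hours, confirm the fall in dissolved organic carbon, rinse and pack.

I will book the assay for day eight, since biomass declines afterwards. That date is approximate and rests on one groundwater, so I will first count identically sonicated granules from loaded and unloaded columns.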